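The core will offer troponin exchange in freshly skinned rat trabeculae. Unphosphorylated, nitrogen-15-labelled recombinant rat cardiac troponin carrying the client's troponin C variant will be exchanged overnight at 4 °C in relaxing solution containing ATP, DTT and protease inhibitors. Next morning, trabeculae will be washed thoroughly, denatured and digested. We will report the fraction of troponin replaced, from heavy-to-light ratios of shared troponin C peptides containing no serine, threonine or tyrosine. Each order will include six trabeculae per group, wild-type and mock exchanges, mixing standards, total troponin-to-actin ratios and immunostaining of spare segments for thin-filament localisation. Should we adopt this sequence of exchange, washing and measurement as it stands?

The heavy-to-light ratio measures replacement provided that both forms of each peptide are recovered equally and that the heavy protein occupies sites vacated by native troponin.

Freshly skinned trabeculae can retain kinases and phosphatases, so a night in ATP may change the phosphorylation of the incoming complex, even at 4 °C. That could matter in a functional study, but the reported quantity comes from troponin C peptides lacking serine, threonine and tyrosine, whose masses will be unaffected. Using shared peptides also removes any difference in ionisation caused by the variant. Incomplete nitrogen-15 enrichment or unequal digestion would appear in the mixing standards.

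The chelator in relaxing solution could loosen troponin C by stripping its structural metal sites. However, extraction normally requires removal of magnesium as well as calcium, usually at low ionic strength, and ordinary relaxing solution retains enough magnesium to keep the subunit anchored. Troponin C is therefore a reasonable marker for the complex. DTT suppresses disulfide formation through its cysteines, while cold and protease inhibitors limit degradation. Preferential loss in the variant group would show against the wild-type and mock exchanges.

The recombinant complex is supplied in excess and could lodge in the lattice or bind away from thin filaments, raising the heavy signal without replacing anything. Thorough washing removes the free pool. Substantial residual binding would raise total troponin relative to actin above the mock value, and immunostaining would reveal misplaced deposits. Slow diffusion may leave the centre less exchanged than the surface, but digestion gives the tissue average, which is the quantity being offered, and six trabeculae per group will show its variability.

The plausible sources of appreciable bias are thus either excluded by the peptide choice or detectable with controls already included. The sequence can be adopted as it stands.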